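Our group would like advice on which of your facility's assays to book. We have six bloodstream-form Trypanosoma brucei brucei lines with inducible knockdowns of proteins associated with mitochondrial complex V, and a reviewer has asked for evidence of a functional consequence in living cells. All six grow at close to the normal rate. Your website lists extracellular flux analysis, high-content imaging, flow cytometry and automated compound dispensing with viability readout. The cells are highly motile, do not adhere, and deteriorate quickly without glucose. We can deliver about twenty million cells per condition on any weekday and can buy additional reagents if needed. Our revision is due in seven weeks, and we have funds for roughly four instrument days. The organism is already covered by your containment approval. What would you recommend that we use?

Book automated dispensing with viability readout, and test carboxyatractyloside alongside oligomycin. Since your lines grow well, resting membrane potential may be normal and oligomycin shifts small. Carboxyatractyloside blocks the ADP/ATP carrier supplying complex V and can expose partial loss much more clearly, though accessory proteins may behave differently from structural subunits.

Check solubility and cost now, as doses reach millimolar. Induce for about four days, then compare induced, uninduced and parental cells over ten threefold-spaced doses. Blot for the carrier, since its loss could also sensitize.

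Use one day for a pilot and three for independent inductions, finishing by week five.

If the pilot shows no separation, switch to flow cytometry. Stain about a million cells per ml with 25 to 60 nM TMRE for 30 minutes at 37°C in glucose-containing medium, titrating oligomycin (roughly 1 to 1,000 ng/ml). Include uninduced cells, a dead-cell stain and 20 µM FCCP. Stagger staining so samples wait equally. Skip flux analysis and imaging, which need immobilized cells and add little here.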